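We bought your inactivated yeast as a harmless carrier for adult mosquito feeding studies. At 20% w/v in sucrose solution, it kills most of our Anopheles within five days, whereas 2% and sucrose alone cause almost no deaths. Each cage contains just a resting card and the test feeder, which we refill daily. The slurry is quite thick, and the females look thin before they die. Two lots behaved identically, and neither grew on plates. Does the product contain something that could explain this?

A harmful ingredient is unlikely. Thin females suggest that the 20% slurry is too thick to drink, and with no other fluid in the cage, they starve or dehydrate.

- Add a separate water wick at each concentration, keeping matched cages without one. It should delay deaths if thirst is involved, though it may also reduce yeast intake.
- Mix blue food dye into the 0%, 2% and 20% meals and check abdomens the next morning, with and without water. Little colour at 20% confirms poor intake.
- Spin down the 20% slurry and offer the supernatant. Good feeding and survival implicate the solids rather than anything dissolved.

For your studies, keep water in every cage, including controls, and stay at 2%, or test 5% and 10% if you need more. Replace feeders daily, since topping up lets yeast cake. If 20% is essential, offer it for a few hours between plain sucrose meals. Should well-fed females with water still die, send us both lot numbers.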